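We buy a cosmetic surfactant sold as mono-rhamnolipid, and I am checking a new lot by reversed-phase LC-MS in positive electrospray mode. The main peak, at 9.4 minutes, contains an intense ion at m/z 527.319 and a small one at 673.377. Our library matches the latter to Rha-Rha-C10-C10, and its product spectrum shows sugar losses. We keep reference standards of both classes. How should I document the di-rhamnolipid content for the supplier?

Normally, accurate mass and matching fragments would justify naming an impurity, but here they cannot show that it was ever in the bottle. Mono-rhamnolipids can yield di-rhamnolipid ions during electrospray, probably by picking up rhamnose released from other molecules. Such ions have the right formula and can show the expected sugar losses.

Before contacting the supplier, overlay the chromatograms for 527.3191 and 673.3770. Genuine di-rhamnolipid normally elutes earlier on C18. A weak trace that simply follows the main peak is a suspected artifact.

Next, inject your standards separately. Confirm that the gradient resolves them and see which one elutes at 9.4 minutes. This matters because real di-rhamnolipid can also lose a sugar, so intensity alone cannot identify the parent. Run the pure mono-rhamnolipid at about the sample's concentration, and look for 673.377 beneath its peak.

If that standard reproduces both the retention and the extra ion, record Rha-C10-C10 with a probable source artifact. Quantify di-rhamnolipid only from its own resolved peak. The evidence for sugar addition is limited, and no established intensity cutoff can replace this control.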